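When does a poor performance reveal a real limit? Fly larvae stay in yeast paste containing Erwinia bacteria when it rests on plain agar, but soon leave when it rests on nutrient agar. The bacteria probably need fresh nutrients to produce repellents, and yeast is not enough.

Mouse muscle stretched in buffer containing glucose and amino acids switches on growth signals without measurably making more protein. Complete medium permits both responses, though the responsible ingredient is unknown. Each preparation looks fed, yet can do more in richer surroundings.

Worked case

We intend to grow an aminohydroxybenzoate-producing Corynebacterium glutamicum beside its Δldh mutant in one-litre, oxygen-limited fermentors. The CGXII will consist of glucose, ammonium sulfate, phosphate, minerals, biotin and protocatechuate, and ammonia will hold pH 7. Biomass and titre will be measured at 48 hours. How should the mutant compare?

Here too the obvious food is present in a reduced recipe, which is where a lack of supporting ingredients gets read as a lack of capacity. Glucose corresponds to the yeast paste or the muscle's sugar, and growth to the hidden response. Expect roughly half the parent's biomass, though titre may be higher. Rejecting the mutant as redox-limited could lose the better producer.

The helpful ingredient here is known: urea restores growth to about the parent's level. Its mechanism is unproven and may involve CO2, so calculating that ammonium suffices does not dismiss it. Test both strains with and without 5 g/L filter-sterilised urea before blaming NAD+ regeneration. Shortlist by titre per dry biomass, checking absolute titre, then compare them in fed-batch with urea, expecting a smaller advantage than the ratio suggested.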